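Adding soluble prostasin to cells is meant to reveal whether its fellow protease, matriptase, can signal. Normal matriptase responds, while a mutant unable to undergo activating cleavage appears dead. Yet the mutant signals well with membrane-anchored prostasin, probably because a weaker enzyme needs its partner in the same membrane.

Staining cells with nanobodies, which are small antibody fragments, is meant to reveal which ones recognise a receptor's outer face. Some touch both the receptor and a bound drug, so a drug-free stain misses them. Both tests withhold a source of support, and the molecule gets the blame.

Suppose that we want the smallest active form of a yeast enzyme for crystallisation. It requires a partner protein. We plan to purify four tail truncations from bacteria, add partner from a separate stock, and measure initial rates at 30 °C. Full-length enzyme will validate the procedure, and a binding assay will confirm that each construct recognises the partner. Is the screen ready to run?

Here too, a diminished molecule must manage without its usual company, in this case from synthesis until assay. Neighbours can keep a protein in working shape, so their absence can make it seem less capable than it is. The truncations correspond to mutant matriptase, and the partner to the missing drug. Full-length enzyme, like normal matriptase, may tolerate conditions that the variants cannot. We could therefore discard our best crystallisation candidate.

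The match breaks down over timing. A drug can be supplied at staining, but this partner may be needed as the enzyme is made, probably to cover an aggregation-prone surface. A truncation can bind its partner and remain inactive after mixing, yet work when co-expressed. The evidence is narrow, but neither planned control excludes this outcome.

Before screening, co-express every construct, including full length, with the partner. Capture each complex through a tag on the enzyme's unshortened end and remove aggregates by gel filtration. Assay at equal enzyme concentration alongside the mixtures, adding free partner until rates plateau. Keep any construct that works only after co-expression, and prepare it that way for crystallisation.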